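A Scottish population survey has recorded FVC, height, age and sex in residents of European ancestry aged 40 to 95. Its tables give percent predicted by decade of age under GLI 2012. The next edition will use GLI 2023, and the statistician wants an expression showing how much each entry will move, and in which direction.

Start with the reference volunteers. For a given sex and height, the 2012 groups share an age curve f and differ by constant offsets c:

log P_g(a) = f(a) + c_g.

Pooling gives group g one weight w_g. With n_g(a) volunteers at age a, its share is

s_g(a) = w_g n_g(a) / Σ w_k n_k(a).

The pooled log volumes therefore center near f(a) + Σ s_g(a)c_g. Europeans have the largest offset and dominate the oldest data, so the second term rises in later life and flattens the apparent decline.

That mixture alone would remain within the group range. However, GLI 2023 estimated its age and height terms afresh, so the earlier curves do not bound it. The weighting explanation remains unconfirmed, which makes direct evaluation of both equations essential.

Since measured volume is unchanged,

new percent predicted = old percent predicted × P_2012 / P_2023.

Calculate this for each resident, then average by sex and decade. For European FVC, the ratio drops below one after about 78 in women of 163 cm and 91 in men of 177 cm, and earlier in taller people. Middle-aged residents therefore gain points, while those past the crossover lose them. This does not establish which reference better describes healthy aging.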